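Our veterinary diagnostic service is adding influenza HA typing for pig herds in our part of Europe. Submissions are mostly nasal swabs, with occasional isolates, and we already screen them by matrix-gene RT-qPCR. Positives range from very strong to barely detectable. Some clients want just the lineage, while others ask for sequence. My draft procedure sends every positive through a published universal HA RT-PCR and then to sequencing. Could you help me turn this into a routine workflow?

The main change I would make is to the primers. Universal HA pairs are usually validated chiefly on avian strains and may deliver sequence from well under a quarter of European swine swabs. Even isolates can fail. Adding a pool of lineage-matched pairs can bring the total to around three quarters, depending on viral loads.

1. **Sort the requests.** For lineage alone, begin with lineage-specific multiplex RT-qPCR, which can work to about Cq 35 and reveal mixed infections. Send its dropouts, and all sequence requests, to the pool.
2. **Gather current local sequences.** Keep avian-like H1, human-like H1, pandemic H1 and H3 in separate alignments, and refresh them periodically.
3. **Fit one pair to each.** Aim for 180–230 bases including the cleavage site, with well-matched 3′ ends. Where fit is poor, choose another site rather than adding more than a few degenerate bases. Your yield depends mostly on this.
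4. **Amplify in one tube.** Use a one-step kit with every primer at 0.2 µM. Allow 30 minutes at 48°C and 2 minutes at 94°C. Follow with 45 cycles of 30 seconds at 94°C, 30 seconds at 55°C and 40 seconds at 68°C, then 2 minutes at 68°C. Adapt this to your enzymes.
5. **Read the product.** Gel-purify, sequence and assign it against lineage references. Detailed clade calls require longer reads.
6. **Investigate strong failures.** When another segment amplifies, review HA primer fit before retesting. Use sequences from RT-qPCR dropouts to update that assay's primers and probes.
7. **Validate before launch.** Include every lineage, and type a subset both ways to confirm agreement.

For costing, count roughly 90% of swabs under Cq 30 as eventually sequenceable, and about a sixth of the rest. Little evidence underlies these figures, and mismatch is only the probable cause of the failures, so run your published pair during validation and substitute your own rates.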